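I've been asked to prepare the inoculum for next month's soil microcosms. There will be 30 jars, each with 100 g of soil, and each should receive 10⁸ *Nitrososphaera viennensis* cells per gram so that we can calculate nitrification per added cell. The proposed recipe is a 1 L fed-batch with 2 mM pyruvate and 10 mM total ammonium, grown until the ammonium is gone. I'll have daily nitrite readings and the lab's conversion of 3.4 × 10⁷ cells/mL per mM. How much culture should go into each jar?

Most people would multiply the final nitrite by the conversion factor. That gives 3.4 × 10⁸ cells/mL, so about 29 mL would supply the 10¹⁰ cells for a jar, and one liter would cover all 30.

But with this recipe, I should expect cell numbers to flatten near 2 × 10⁸ per mL from about 6 mM nitrite, while the culture goes on oxidizing ammonia. The nitrite curve would look healthy throughout. Each jar would get roughly 60% of its dose, and every rate per added cell would come out about 40% too low.

So the dose has to rest on a cell measurement. My plan is as follows.

1. I'll size the culture on the plateau density. I need 3 × 10¹¹ cells, which means 1.5 L, and I'll grow 2 L to allow for washing losses.

2. I'll bring pyruvate to 5 mM in total, keeping 1 mol per 2 mol of ammonium over all the feeds. That is a workable ratio in routine culture, though nobody has shown that a lack of pyruvate causes the stall.

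3. I'll measure cells along with nitrite, most closely in the second half of the run. I can use extracted DNA at about 3.4 fg per cell, calibrated against 16S qPCR.

4. If cells flatten and I need more, I'll split some culture into replicate tubes with ammonium. One set stays untreated, one has pyruvate restored to 1:2, and one gets trace elements plus iron. After following cells and nitrite for several days, I'll scale up whichever addition restores growth. If untreated tubes grow too, I'll look at the reactor conditions. If none grow, I'll try both additions together, then fresh medium.

5. I'll wash and concentrate the harvest, then measure cells in the final suspension.

Each jar gets 10¹⁰ divided by that measured density, which would be 5 mL if the suspension holds 2 × 10⁹ cells/mL.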